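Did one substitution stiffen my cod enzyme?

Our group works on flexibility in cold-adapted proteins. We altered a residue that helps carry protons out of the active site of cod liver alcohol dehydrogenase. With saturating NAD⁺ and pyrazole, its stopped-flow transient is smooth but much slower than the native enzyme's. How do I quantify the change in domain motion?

Best answer: Such transients arise from a sequence in which cofactor binds, the domains close, pyrazole attaches, and the complex releases a proton. Saturation accelerates only the binding events, so your substitution may simply have slowed the proton's departure.

Record tryptophan quenching in both enzymes while titrating trifluoroethanol, caprate and pyrazole separately with NAD⁺. Motion occurring before these traps bind must have identical rate constants with each. Real stiffening should therefore show with all three, whereas slowness with just one implicates that trap. Extract approximate closure constants by globally fitting the quickest trap's time courses.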